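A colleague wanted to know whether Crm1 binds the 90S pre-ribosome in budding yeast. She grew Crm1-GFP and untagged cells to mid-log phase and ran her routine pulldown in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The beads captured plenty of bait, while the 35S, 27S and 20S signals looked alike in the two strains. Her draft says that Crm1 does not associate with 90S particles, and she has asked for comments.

The draft's conclusion does not follow, because 20S and 27S also failed to enrich. They mark pre-40S and pre-60S particles, the known cargoes, and without them a missing 35S signal is uninformative. Her buffer is the first suspect. Although reliable for assembly factors, it can lose every pre-ribosome association of Crm1. She should repeat the work as follows.

1. Make the new buffer, which is the change that matters most. It contains 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. No Ran supplement is required.
2. Chill growing cultures for five minutes with 0.1 mg/ml cycloheximide. Break the cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, then clear the lysate.
3. Combine 15 A260 units in 250 µl with 500 µl of phosphate buffer containing RNase inhibitor, bringing NP-40 Alternative to 0.2% final.
4. Incubate with 25 µl of anti-GFP beads for two hours at 4°C. Give four washes in phosphate buffer with 0.2% NP-40.
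5. Blot one fifth of the beads for bait, and extract RNA from the remainder.

She should expect 35S, 27S, 20S and 25S above the untagged control. As a specificity check, the 90S factor Pwp2 should bring down 35S and 23S in this buffer, but not 20S, 27S or 25S. To confirm the association, she should purify Pwp2 from the 80–90S region of a sucrose gradient and blot for Crm1, with light fractions as the control. The gradient needs magnesium, and coprecipitation in EDTA does not establish that particles are intact.

The evidence for the switch is thin and qualitative, so she should compare both complete recipes on a split extract. A detergent swap alone may fail, and the idea that the phosphate recipe preserves Ran-GTP remains untested.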